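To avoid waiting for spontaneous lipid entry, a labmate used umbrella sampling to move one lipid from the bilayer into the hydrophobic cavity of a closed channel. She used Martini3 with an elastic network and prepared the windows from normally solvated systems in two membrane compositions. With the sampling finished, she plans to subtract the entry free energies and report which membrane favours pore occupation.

Biasing the lipid's position leaves hydration uncontrolled. Her windows may stay wet even if the pore dewets atomistically, so smooth profiles could describe the wrong state.

She should count water in each window. Unless the pore is known to stay hydrated, she should repeat both series with cavity water deleted and excluded by a spherical restraint felt only by water, keeping other settings equal. She can then subtract within each hydration condition. Entry may become easier and the membrane difference may disappear. Support comes only from BK occupancy, so her paired profiles must decide.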